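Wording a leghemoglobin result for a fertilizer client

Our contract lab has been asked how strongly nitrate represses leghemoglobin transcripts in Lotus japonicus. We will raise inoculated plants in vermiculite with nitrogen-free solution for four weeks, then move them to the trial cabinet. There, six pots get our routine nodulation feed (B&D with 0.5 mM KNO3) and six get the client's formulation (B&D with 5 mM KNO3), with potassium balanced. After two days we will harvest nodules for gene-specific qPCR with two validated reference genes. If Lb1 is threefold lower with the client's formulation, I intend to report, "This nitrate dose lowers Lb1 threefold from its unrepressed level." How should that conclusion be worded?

A fold change takes its meaning from its denominator, which here is nodules given 0.5 mM nitrate for two days. Calling their expression unrepressed assumes that this feed leaves Lb1 where it would have been without nitrate.

That assumption is tempting because 0.5 mM supports good nodulation. However, permitting nodules to form is different from leaving transcription unchanged in mature ones. These plants will have had four weeks without supplied nitrogen, so both groups meet nitrate as a new signal. High-affinity uptake and nitrate signalling operate below 0.5 mM, and two days is ample for transcripts to respond. The routine feed could therefore lower Lb1 itself. If it halved expression, for example, the measured threefold difference would correspond to sixfold repression from the nitrate-free level. No group remains nitrogen-free, so the experiment cannot tell whether this happens.

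The other likely objections have less force. Moving to the cabinet may affect expression, but both groups move together. Potassium is balanced, gene-specific primers separate Lb1 from its close relatives, and two validated reference genes make a normalisation artefact unlikely. Six pots per treatment should resolve a threefold change with ordinary variability. Early nodule decline might contribute at 5 mM, but that would still be an effect of the formulation on transcript abundance. The comparison between feeds is therefore sound, and only the description of its baseline overreaches.

Report: "After two days, nodule Lb1 transcript abundance was threefold lower with the client's formulation (5 mM KNO3) than with routine feed (0.5 mM KNO3). No nitrate-free control was included." Omit "unrepressed level", since partial repression by the routine feed is a real, though unproven, risk. The comparison as reworded can be stated confidently.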